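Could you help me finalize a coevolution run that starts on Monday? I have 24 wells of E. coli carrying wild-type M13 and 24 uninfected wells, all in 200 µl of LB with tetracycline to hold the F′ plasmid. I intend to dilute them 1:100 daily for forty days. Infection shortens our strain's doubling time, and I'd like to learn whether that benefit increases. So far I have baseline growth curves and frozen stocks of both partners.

Plan on resupplying susceptible cells. M13 is inherited imperfectly, so dilution alone could leave most lines without it, regardless of tetracycline or shorter doubling times.

Grow uninfected ancestor from the freezer for every transfer, match its density to your cultures, and dilute it a hundredfold. Give every new well, including controls, 2 µl of this, 2 µl of its preceding culture and 196 µl of medium. This roughly 1% addition can sustain infection.

Every fifth day through day forty, test all filtrates on ancestor-seeded soft agar, because lines without phage may still double quickly.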